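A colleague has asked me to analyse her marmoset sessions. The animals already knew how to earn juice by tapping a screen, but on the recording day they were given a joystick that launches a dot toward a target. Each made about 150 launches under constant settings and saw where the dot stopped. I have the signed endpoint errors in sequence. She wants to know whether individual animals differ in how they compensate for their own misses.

The joystick was new, so the opening launches mostly show an animal learning what it does. Fitting everything would let those large, one-directional errors lower the rate, making a poor first guess look like weak compensation.

For each marmoset, I will take a bisquare robust mean of the final ten errors and compute its 95% interval width, 2·t(0.975, n−1)·SE, for n launches. I will extend backward one launch at a time through the entire session and keep the window giving the smallest width. Only there will I robustly regress e[t+1] − e[t] on e[t], with an intercept, reporting minus the slope, its interval and the launches included.

An animal may never have settled, and I would still get a window. I will therefore check that the plotted errors are steady around zero and distrust very short windows. Since the rule's backing is mostly simulated, I will try a later start too. Independent noise alone gives about one, so I will treat the rate as an index and compare it with shuffled errors.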